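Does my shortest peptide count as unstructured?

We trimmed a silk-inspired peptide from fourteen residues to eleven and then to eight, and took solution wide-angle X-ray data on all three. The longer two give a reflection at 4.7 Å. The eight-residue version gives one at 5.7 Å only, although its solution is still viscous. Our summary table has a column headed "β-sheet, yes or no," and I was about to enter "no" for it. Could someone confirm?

Best answer: Enter "undetermined, packing differs." Fibrils made of β-sheets do not always show the 4.7 Å reflection in solution, because its visibility depends on how the entire lattice is arranged. Your 5.7 Å line might come from sheets stacking closer than the textbook 8–12 Å, though that is unproven. Record an infrared spectrum of a matched, trifluoroacetate-free sample in D₂O and image it by cryo-EM. An intense, narrow band around 1620 cm⁻¹ together with fibrils would turn your entry into "yes."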